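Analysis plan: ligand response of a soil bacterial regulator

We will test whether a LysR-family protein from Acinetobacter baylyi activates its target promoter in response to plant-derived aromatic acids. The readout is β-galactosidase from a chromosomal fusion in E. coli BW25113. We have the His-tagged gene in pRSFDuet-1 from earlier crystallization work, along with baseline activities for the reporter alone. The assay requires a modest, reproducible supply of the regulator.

We will transform the existing plasmid directly. Although BW25113 lacks T7 polymerase, a high-copy T7lac vector can supply useful, IPTG-adjustable amounts of protein, so recloning first could waste a week. Cultures grown with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG will be immunoblotted at OD600 0.6, normalized to total protein. Ligand assays will use the lowest dose giving a reproducible band, with empty vector at that dose as the regulator-free control. Because support for this approach is limited, we will subclone if the protein is undetectable or unresponsive.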